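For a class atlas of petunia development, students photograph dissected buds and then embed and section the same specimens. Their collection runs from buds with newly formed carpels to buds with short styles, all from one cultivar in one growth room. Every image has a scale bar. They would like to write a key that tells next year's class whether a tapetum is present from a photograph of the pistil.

These data arise when fixation stops several organs at one instant, each partway through its own sequence. One organ may keep the same appearance while another changes considerably.

Question 1: Why might a key based on open versus closed carpels fail?

Answer: If closure is slow, the open class can include anthers from before and after tapetum formation. Giving that class a single stage number conceals the difference.

Question 2: What should the students record and plot?

Answer: For every bud, they should score carpel fusion, inner tapetum and outer tapetum independently. Fusion needs confirmation in sections, since touching tips can retain separate epidermises. They should then plot each score against pistil length, measured in sections below 3 mm, retaining buds whose organs suggest different stages.

Question 3: When does a feature belong in the key?

Answer: It qualifies only if it separates buds with a tapetum from those without one. Any appearance persisting across that transition must be rejected. Timing from tobacco is not established for this petunia, so they should test their chosen feature or length cutoff on fresh buds.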